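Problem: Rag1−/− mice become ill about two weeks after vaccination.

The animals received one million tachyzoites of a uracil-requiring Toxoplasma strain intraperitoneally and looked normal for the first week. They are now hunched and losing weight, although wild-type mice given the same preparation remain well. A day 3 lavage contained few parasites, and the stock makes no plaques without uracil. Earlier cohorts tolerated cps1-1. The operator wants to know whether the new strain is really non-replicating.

Titrate uracil against the new strain and cps1-1 together to find the lowest concentration at which each divides. Meanwhile, suspend dosing and apply humane endpoints to the sick animals.

**Likely cause.** A strain can stay auxotrophic and still multiply on traces of uracil, too slowly to make visible plaques. ΔompdcΔup, for example, responds to roughly 1 µM, about a thirtieth of what cps1-1 requires. At this dose it can increase around tenfold in Rag1−/− mice and prove fatal in two to three weeks. Tolerance of one auxotroph therefore cannot vouch for another.

**Test the cultures.**

1. Remove residual uracil from freshly released, filtered tachyzoites with two washes.
2. Add them to fibroblasts without uracil at a multiplicity of 0.1, and rinse after one hour.
3. Supply 0.25 to 512 µM uracil in twofold increments, plus a zero control, all in duplicate.
4. Count the occupants of 50 random vacuoles per culture at 32 hours. Perform the assay independently three times.
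5. Plot the means to find where each strain leaves its baseline and levels off. Add concentrations if the curve is incomplete.

**Act on the result.** Presume replication in the mice if growth begins at a few micromolar or less, or well below the reference. Return to the more stringent strain when non-replication is essential.

**Confirm in animals.** Before resuming, observe a pilot group of the same genotype at the intended dose for at least four weeks, with wild-type controls and humane endpoints. Count extracellular parasites and infected cells through day 12, since day 3 precedes the expansion. With ΔompdcΔup at this dose, finish sampling by then. Net doublings are log2(recovered/inoculated). Reculture isolates in both media, where growth without uracil suggests reversion. Check serum IFN-γ, IL-12 and IL-10, since some immunodeficient mice die at low burdens, apparently from inflammation.

**Know the limits.** This guidance rests on sparse evidence from high intraperitoneal doses in C57BL/6-background mice. Host uracil is the probable cause, and no concentration cutoff guarantees safety.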